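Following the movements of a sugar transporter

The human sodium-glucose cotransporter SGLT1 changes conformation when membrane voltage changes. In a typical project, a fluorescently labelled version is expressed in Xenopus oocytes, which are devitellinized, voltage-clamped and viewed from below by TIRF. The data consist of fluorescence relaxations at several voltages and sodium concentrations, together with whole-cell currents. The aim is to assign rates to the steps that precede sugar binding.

Each relaxation arises from two processes: the illuminated membrane charges, and the transporter responds. Membrane seals against bare glass, making the first process slow even when the electrodes settle quickly. The charging time is approximately ρCa²/(6h), where ρ denotes solution resistivity, C specific capacitance, a contact radius and h gap height.

The decisive measure is to enlarge h with a hydrated, conductive cushion that stays within the evanescent depth of about 100 nm. Albumin is too thin for this. High-molecular-weight polyethylenimine (PEI) is suitable, although polycations are better known as adhesives.

1. Clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. Training, protective equipment and a fume hood are required. Exclude organics and never close the vessel.
2. Wash the glass abundantly and store it under water.
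3. Immediately before use, dry a coverslip with nitrogen and fit a cured silicone chamber.
4. Make saline of 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, near pH 7.4.
5. Add PEI of molecular weight about 750,000 in this saline for 30 minutes. Use about 8.6 mg/mL, which is 200 mM interpreted as monomer units.
6. Exchange the saline many times, leaving the chamber full.
7. Shrink the oocyte hypertonically, remove its vitelline membrane and settle it onto the coating.
8. In separate oocytes stained with di-8-ANEPPS, record underside step responses with and without PEI. Unless charging on PEI is several times faster than the quickest relaxation of interest, alter the coating or lessen the contact area.
9. Verify that individual transporters are detectable and that their averaged traces match the macroscopic signal.

Support for single-molecule use extends only to steps of 600 ms or longer, and neither cushion thickness nor submillisecond control is established. Rapid components require confirmation by cut-open voltage-clamp fluorimetry.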